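Take a wildlife survey at face value and you will put animals on empty plots. Old droppings get judged fresh, and distant calls get placed inside the boundary. Over many visits these slips inflate occupancy, so ecologists anchor their estimates on unmistakable evidence, such as sightings. Any large search needs some measure of how often weak evidence misleads.

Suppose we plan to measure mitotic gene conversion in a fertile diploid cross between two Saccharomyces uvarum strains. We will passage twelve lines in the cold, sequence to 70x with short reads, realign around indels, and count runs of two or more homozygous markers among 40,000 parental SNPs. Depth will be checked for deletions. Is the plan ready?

Here again, slight evidence gets thousands of chances to fool us. Each heterozygous stretch is an empty plot, and a pair of homozygous calls is an ambiguous dropping. Since adjacent markers share reads, their agreement proves little. We should suspect an inflated conversion rate.

In hybrid baker's yeast, tracts under ten SNPs can be false at this depth, probably because diploids get misgenotyped. Your species needs its own check, with haploid spores serving as the sightings. Provisionally require ten SNPs, and sequence a complete tetrad from several lines. Real tracts should segregate 4:0. Group tracts by marker count, adopt the lowest cutoff from which none is contradicted, and leave shorter ones uncounted unless independently confirmed.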